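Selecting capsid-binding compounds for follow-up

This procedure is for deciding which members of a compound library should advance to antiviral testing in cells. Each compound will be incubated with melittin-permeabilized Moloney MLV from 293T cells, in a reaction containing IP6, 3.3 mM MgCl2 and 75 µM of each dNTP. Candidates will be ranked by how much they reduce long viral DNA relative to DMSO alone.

The customary mix supplies only DNA substrates and a core stabilizer in magnesium buffer, which leaves too little long DNA for a reliable ranking. Efficient synthesis here takes millimolar ribonucleotides as well.

1. Add pH-matched ATP to 6.7 mM in every well. This gives the full activity against which inhibition is measured. CTP at the same concentration is an acceptable replacement, but GTP and UTP are not, although both stabilize cores.

2. Set IP6 between 40 and 80 µM. Raising it will not make up for missing ATP, and above 160 µM it strongly suppresses the supplemented reaction.

3. Put DMSO controls and wells without dNTPs on each plate. These define full synthesis and background. Repeat any plate on which they are poorly separated.

4. Calculate percent inhibition from DNA copies as 100 × (DMSO − compound) / (DMSO − background). Do not score by core recovery, since well-preserved cores can still make little DNA.

5. Retest hits across a dose range in the same ATP-containing mix, and advance those that inhibit reproducibly.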